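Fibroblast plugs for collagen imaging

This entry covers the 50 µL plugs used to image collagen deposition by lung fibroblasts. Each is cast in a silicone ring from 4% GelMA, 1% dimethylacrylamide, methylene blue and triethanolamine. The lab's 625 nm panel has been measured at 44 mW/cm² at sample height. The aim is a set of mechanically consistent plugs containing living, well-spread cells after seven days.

1. Bring the panel, rings and medium to 4 °C. Cold is the main safeguard, because even 1% dimethylacrylamide can kill about half the cells during room-temperature processing.
2. Dissolve GelMA warm, cool the ink as far as pipetting permits, and add just-harvested cells. Fill the rings before it sets.
3. Use an identical chilling interval every run, and measure stiffness when adopting this procedure. Precooling stiffens some GelMA formulations.
4. **Illuminate for ten minutes at 4 °C.** Verify that a cell-free plug withstands an hour at 37 °C, since chilled gelatine can look cured.
5. **Soak each plug twice for ten minutes in 3 mL of medium at 4 °C.** Most monomer may still be unbound, so even an immediate warm wash would expose cells when they are most vulnerable.
6. Renew the medium before incubating, to discard the extracted monomer.
7. Record viability and spreading on days 0, 1 and 7, as injury can appear late. Include room-temperature plugs and a cold-tolerance check, because the supporting evidence covers only one fibroblast line.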